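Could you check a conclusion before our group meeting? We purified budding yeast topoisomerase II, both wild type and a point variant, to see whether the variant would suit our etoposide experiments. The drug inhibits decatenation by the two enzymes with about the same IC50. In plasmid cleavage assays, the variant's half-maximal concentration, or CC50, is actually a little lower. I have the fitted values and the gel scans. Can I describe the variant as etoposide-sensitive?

CC50 is measured against each enzyme's own plateau, so it cannot tell you how much DNA breaks. A resistant variant can have a normal IC50 and a lower CC50 while trapping very few cleavage complexes.

Return to your scans. With enzyme and DNA matched and drug-free activity comparable, express linear plasmid as a percentage of input. Subtract each enzyme's drug-free baseline from its saturated plateau, then divide the variant's net value by wild type's. Say "sensitive" only if that height is preserved too. A severalfold drop supports resistance despite your reassuring midpoints.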